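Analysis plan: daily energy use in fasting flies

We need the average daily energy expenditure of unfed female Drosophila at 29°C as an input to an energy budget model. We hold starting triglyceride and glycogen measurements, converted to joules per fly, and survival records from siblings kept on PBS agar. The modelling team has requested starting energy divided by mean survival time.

That ratio could overstate expenditure, because flies on PBS may die with fuel unspent. We will remeasure survival on holidic mineral agar, allowing about ten days. Each litre will contain 20 g agar, 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, CaCl₂·6H₂O and MgSO₄ at 250 mg each, FeSO₄·7H₂O and ZnSO₄·7H₂O at 25 mg each, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.

Daily reserve use will equal (starting stores − stores near death) ÷ mean survival. Evidence is sparse and no correction factor exists, so PBS and acetate-free controls will run concurrently.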